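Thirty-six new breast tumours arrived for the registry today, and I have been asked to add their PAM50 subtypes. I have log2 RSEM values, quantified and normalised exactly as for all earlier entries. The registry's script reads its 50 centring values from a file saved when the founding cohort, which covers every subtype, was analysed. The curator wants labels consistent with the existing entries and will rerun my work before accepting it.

A rushed analysis would leave borderline labels to chance if it centred on a freshly drawn random subset. Tumours nearly tied between centroids flip as the reference moves, and I would then recentre on the equally weighted average of whole-cohort subtype means.

Here, though, nothing is drawn. The centring values come from a saved file and the processing matches, so the curator will get my calls exactly. I will subtract the stored values, choose each tumour's centroid by highest Spearman correlation, and submit the labels as usual.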